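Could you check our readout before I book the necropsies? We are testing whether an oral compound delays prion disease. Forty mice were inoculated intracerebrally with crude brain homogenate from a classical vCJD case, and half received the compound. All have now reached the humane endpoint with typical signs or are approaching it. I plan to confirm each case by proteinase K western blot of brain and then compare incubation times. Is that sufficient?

Yes, it is. Brain testing can undercount infection after intravenous exposure to blood products, especially plasma, because abnormal prion protein may then be confined to the spinal cord or be undetectable. Your mice received crude brain homogenate from a classical case, which produces the usual brain disease, so you have no reason to add a cord survey. Blot every brain alongside known positive and uninfected samples, and confirm cases by their protease-resistant bands. Then compare times to endpoint using Kaplan-Meier curves and a log-rank test, censoring any unrelated deaths.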